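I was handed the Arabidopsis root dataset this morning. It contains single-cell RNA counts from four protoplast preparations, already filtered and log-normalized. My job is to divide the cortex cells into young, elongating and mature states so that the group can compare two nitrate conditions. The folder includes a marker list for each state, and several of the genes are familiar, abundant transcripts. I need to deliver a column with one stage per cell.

Picking a winner only makes sense if my three scores share a zero. Those abundant transcripts probably land in the top bin used by ordinary module scoring, where controls can be far above or below the marker. I could end up calling nearly everything mature because that list has a built-in advantage.

So I'll use Adjusted Neighborhood Scoring from the outset. I'll rank genes by their means over cortex cells from all four preparations together, then strike markers in the leading 50. For each stage, I'll remove its genes from the ranking and find, for each retained marker, the run of 100 consecutive genes whose average lies nearest its mean. A cell's score will be the average of its marker-minus-control differences, using each run's mean expression in that cell. Its highest score sets its stage.

I don't know how well these lists will work in our roots, so I'll look for overall means near zero and different winners across independently identified groups. I'll also deliver the scores, since three labels hide a developmental gradient.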